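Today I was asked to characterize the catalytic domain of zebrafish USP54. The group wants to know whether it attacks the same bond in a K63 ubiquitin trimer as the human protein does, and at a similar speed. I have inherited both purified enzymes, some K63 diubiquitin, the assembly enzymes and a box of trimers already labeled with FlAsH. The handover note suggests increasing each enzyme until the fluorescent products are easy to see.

The FlAsH on those trimers worries me, because it impairs USP54. I don't know how strongly the fish protein responds, so I can't assume the effect cancels between species. Turning up the enzyme would give me attractive gels with the bias still in them.

I'll make new chains, even though that costs time. Their proximal ubiquitin will end in a short single-cysteine tail in place of the final glycine. That cysteine gets 1.1 equivalents of TAMRA–maleimide for one hour at room temperature, followed by 5 mM DTT, dialysis and size exclusion.

Meanwhile, unlabeled trimers will give me rough rates and working concentrations. I'll begin at 3 µM chains and 300 nM enzyme. For each species, I want matching Coomassie time courses with and without the label before I tune anything else. If labeled chains lag, I'll test undyed tagged chains, and plain chains plus free dye.

Only then will I compare exponential fits of trimer loss. The first fluorescent product will locate the cut: monomer for the proximal bond, dimer for the distal one.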